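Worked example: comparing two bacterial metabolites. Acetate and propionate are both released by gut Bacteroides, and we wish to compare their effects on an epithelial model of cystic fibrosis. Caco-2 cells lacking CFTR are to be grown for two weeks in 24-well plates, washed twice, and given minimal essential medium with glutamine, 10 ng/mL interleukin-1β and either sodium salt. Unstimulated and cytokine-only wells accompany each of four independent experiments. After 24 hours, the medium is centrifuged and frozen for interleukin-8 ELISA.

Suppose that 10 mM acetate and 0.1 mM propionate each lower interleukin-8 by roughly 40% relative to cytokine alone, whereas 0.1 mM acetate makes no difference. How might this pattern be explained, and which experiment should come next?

Let's start with the matched dose: at 0.1 mM, propionate works and acetate does not. Acetate achieves the same suppression at a hundred times that concentration. Could its effect simply come from salt? We are adding about 20 mOsm to roughly 290, which is unlikely to lower interleukin-8 by 40%. Could we be losing cells? That would take substantial injury, and these doses are mild for established Caco-2 monolayers.

The real limit is how far we can push the hundredfold figure. If 40% is a plateau, acetate might already reach it at 1 mM, and propionate might reach it below 0.1 mM. We know the ranking, but not the ratio.

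Now, what could distinguish two such similar molecules? The receptor FFAR3 prefers propionate, whereas FFAR2 responds similarly to both, so FFAR3 is a candidate if our cells express it. Propionate is also the better histone deacetylase inhibitor, although 0.1 mM is low for that action. Its conversion to propionyl-CoA offers another route, and the two acids need not share a mechanism.

So we read this as both metabolites suppressing interleukin-8, with propionate considerably more potent. Next we run parallel dose-response curves, from about 0.001 to 10 mM propionate and 0.03 to 30 mM acetate, with matched pH, a sodium chloride control and a viability readout. We compare half-maximal concentrations and plateaus. Parallel curves reaching the same plateau would fit a shared target, which we could then probe by FFAR3 knockdown.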